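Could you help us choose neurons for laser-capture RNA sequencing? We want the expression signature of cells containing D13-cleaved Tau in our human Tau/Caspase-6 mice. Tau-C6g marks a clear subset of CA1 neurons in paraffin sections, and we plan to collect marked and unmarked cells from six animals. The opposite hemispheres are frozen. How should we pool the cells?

Hold off on collecting, because your two pools may not differ in cleavage. In paraffin, Tau-C6g labels even wild-type mouse brain, whose Tau has no epitope for it. Your signature could describe neurons rich in an unidentified cross-reacting target.

Start with the frozen hemispheres. Lyse them in RIPA with protease and phosphatase inhibitors, along with wild-type and Tau-only brain. For a standard, incubate 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Digest heat-soluble Tau from transgenic brain too. Separate these, undigested controls and 20 µg of each lysate by SDS-PAGE, then blot with Tau-C6g.

Accept a Tau-sized band that is missing from wild-type and undigested recombinant lanes. An empty lane settles nothing, especially if digested brain is also empty, since the antibody can overlook cleaved Tau from brain.

Even a positive blot cannot pick out cells. For capture, you need staining conditions that leave wild-type tissue blank and lose their signal after preadsorption with cleaved Tau. Such conditions have yet to be established.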